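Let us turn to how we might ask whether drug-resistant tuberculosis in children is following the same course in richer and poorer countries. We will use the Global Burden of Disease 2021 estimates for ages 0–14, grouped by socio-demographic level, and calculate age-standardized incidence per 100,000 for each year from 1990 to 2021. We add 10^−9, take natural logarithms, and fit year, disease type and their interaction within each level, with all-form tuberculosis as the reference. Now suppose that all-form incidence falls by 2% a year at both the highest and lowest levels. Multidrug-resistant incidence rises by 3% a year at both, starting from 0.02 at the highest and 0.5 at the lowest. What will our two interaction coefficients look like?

Each interaction coefficient measures the multidrug-resistant slope minus the all-form slope on the log scale, so it responds to proportional change. The 25-fold difference in starting incidence goes into the intercept and disease-type terms. If resistant disease simply tracked all-form disease, the interaction would be zero.

The added constant could hide part of a rise, because it flattens the logarithm when rates approach its own size, and an exact zero would become an influential value of about −20.7. However, your smallest resistant rate is 0.02, twenty million times the constant. It shifts that logarithm by only about 5 × 10^−8, so it cannot noticeably affect either slope.

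A positive interaction could also come entirely from a falling reference. With resistant incidence flat, you would still get about 0.020, so it is worth reporting the separate slopes too.

With year coded in single years, both coefficients will be essentially identical, at ln(1.03) − ln(0.98), or about +0.050. The ratio of multidrug-resistant to all-form incidence therefore grows by about 5.1% a year at both levels. The relative course is the same, although resistant incidence and its absolute annual increase remain 25 times larger at the lowest level.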